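A dependence or ability can stay invisible until conditions call on it. Splicing inhibitors suppress stress granules, the clumps of RNA and protein that cells assemble under duress. Resting cells have almost none to lose, however, so the suppression appears only when treated and untreated cells are challenged.

Likewise, Syrian hamsters given ample food in the cold take months to hibernate, and a short study may miss the ability altogether. Food shortage after acclimation brings it forward. Both comfortable tests understate what is there.

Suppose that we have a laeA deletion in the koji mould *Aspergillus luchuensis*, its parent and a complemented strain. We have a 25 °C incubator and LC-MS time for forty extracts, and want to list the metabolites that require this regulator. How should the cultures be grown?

The open choice is how well to feed them. A medium picked for abundant production could resemble the resting cell or the full food hopper, making no demand that exposes the defect. The list would then be too short.

In *Aspergillus niger*, yeast extract sucrose (YES) agar bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, by an unknown mechanism. Leaner Czapek yeast autolysate (CYA) agar reveals it, and is the better single medium. For koji mould this is only a suspicion, so pilot all three strains on both agars for seven days in darkness. Build the main comparison on a medium where the parent makes compounds that the deletion loses and complementation restores.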